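A scrap of human tumour left under a mouse's skin after surgery can vanish when unexpanded human T cells are injected nearby, even without an engineered targeting receptor, possibly because they recognise it as foreign. With most controls in remission, the receptor has little room to show a benefit.

Likewise, a nature video watched alone in dim light makes people feel detached. Used as a control, it makes a procedure for inducing detachment look weak. In both cases, an active baseline narrows the gap being measured.

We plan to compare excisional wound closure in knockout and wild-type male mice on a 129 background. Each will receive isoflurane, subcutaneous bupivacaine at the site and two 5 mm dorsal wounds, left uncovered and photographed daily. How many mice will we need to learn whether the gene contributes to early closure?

A sample size presumes a gap to detect, and here even the reference animals receive a drug in the tissue being measured. Anything that moves a baseline towards the expected result can consume that gap.

| Baseline | Overlooked activity | Effect obscured |
|---|---|---|
| Control T cells | Clear tumour | Receptor's benefit |
| Video | Causes detachment | Induction's strength |
| Injected wild types | May heal slowly | Knockout's delay |

The match is imperfect, since both genotypes get the drug, so both need testing without it. Bupivacaine can slow closure for days and erase a real genotype difference while leaving the final closure day unchanged. Extra mice would then only make a misleading overlap more precise. Results vary between laboratories, so check in yours.

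Pilot both genotypes with bupivacaine or saline, randomised concurrently, giving all four groups alternative pain relief agreed with your vet. Divide wound areas by their day 0 values and calculate each mouse's area under the curve for days 0–5. Use the pilot variance to size the study for the genotype gap with saline minus the gap with drug. Until that comparison is made, overlapping curves cannot show that the gene is dispensable.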